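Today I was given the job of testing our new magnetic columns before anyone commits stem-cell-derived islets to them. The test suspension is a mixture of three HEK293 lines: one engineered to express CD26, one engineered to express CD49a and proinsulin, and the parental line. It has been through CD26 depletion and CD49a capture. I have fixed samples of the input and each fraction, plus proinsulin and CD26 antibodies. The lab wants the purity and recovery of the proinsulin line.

Do I need a different antibody pair? With differentiated islets, I would combine insulin with somatostatin, because δ cells can end up on the CD49a beads and other pairings leave them unidentified. That does not seem to happen in every lab, so I should check it when we sort real islets. This tube holds only three HEK293 lines, though. There are no δ cells in it, and the antibodies I have match the cells we mixed.

I will therefore stain the input and each fraction for proinsulin and CD26, add DAPI, and count about 500 well-separated cells per sample. Purity is the number of proinsulin-positive cells divided by all nuclei in the captured fraction. Its 95% counting margin is about 1.96 × √(p(1−p)/n), with p as purity and n as nuclei counted. The CD26 stain will show how well the depletion worked.

For recovery, I will multiply the total captured cells by their purity, then divide by the total input cells times their proinsulin-positive fraction. Those ordinary measurements are enough to judge the columns.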